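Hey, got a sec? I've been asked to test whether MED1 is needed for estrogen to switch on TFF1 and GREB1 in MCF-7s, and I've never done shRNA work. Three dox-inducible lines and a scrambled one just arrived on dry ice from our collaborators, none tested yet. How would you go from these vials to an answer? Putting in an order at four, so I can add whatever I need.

I'd find the two best hairpins, then hormone-starve the cells, add estradiol and measure both genes by RT-qPCR. Allow about six to eight weeks.

For four o'clock, you need phenol red-free DMEM, charcoal-stripped FBS, tetracycline-free FBS, doxycycline, 17β-estradiol, MED1 and ERα antibodies, and RNA extraction and RT-qPCR reagents. Add primers for MED1, TFF1, GREB1 and a reference such as RPLP0. Ask your collaborators now which selection antibiotic and dose they use.

1. Thaw the vials today or move them to liquid nitrogen. Grow them in tetracycline-free serum to keep the hairpins off, and restart selection once they've recovered. Test for mycoplasma and freeze stocks early.
2. Test all four lines with 0, 0.1, 0.5 and 1 µg/mL dox for four days, refreshing it every 48 hours. Check MED1 by qPCR and western, using a low-percentage gel because it runs around 220 kDa. Pick the lowest dose giving roughly 70 to 80% protein loss or better.
3. Meanwhile, check the estrogen response in scrambled cells. Give them three days in phenol red-free medium with 5% stripped serum, then 10 nM estradiol or ethanol for four hours. Both genes should rise severalfold. If they don't, wash more thoroughly and starve longer, since residual estrogen is the usual culprit.
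4. Run both hairpins and scrambled, with and without dox, with and without estradiol. Start dox a day before starvation and keep it on. Do three independent repeats, with parallel wells to blot MED1 and ERα, since losing the receptor would also blunt induction.
5. Compare each line with its own no-dox control. Plot basal and induced expression, because fold change alone can hide a drop in both.

If dox blunts induction with both hairpins but not scrambled, that's good evidence MED1 is needed, and an shRNA-resistant rescue would clinch it. Unchanged induction is less conclusive, as residual MED1 may still supply these two genes even when the blot looks good. In that case, check MED1 at their enhancers by ChIP-qPCR before and during estradiol treatment, with and without dox. If it still arrives, you'd need a degron or knockout before calling it dispensable. If none of the hairpins works, siRNA is your quickest fallback.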